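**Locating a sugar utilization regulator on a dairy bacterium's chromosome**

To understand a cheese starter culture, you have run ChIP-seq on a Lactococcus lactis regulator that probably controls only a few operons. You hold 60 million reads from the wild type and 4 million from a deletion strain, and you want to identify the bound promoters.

Most people first give MACS2 everything and trust its scaling, which at this imbalance can lose about half the peaks. Instead, before deduplicating, draw five ChIP subsets near control depth (`samtools view -b -s 1.08`, seeds 1 to 5). Call each against the deletion strain at q = 0.05.

Check completeness by rerunning with `-p 0.001 --scale-to large --nomodel --extsize L` (L is fragment length). Peaks consistently passing a pairwise irreproducible discovery rate of 0.01 should match the stricter calls. Evidence comes from one factor, so compare a full-library run too.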